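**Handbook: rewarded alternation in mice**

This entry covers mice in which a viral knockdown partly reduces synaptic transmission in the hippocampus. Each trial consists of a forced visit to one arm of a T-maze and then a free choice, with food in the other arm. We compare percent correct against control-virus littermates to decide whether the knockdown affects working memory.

1. Plan standard and rotated trials on a symmetrical cross maze, because wiping leaves visual and tactile cues that can conceal impairment.
2. Pretrain both, including at least four rotated sessions, so novelty doesn't cause errors.
3. Between sample and choice, rotate 90° or 180° unpredictably in either direction, making arm features unreliable.
4. Always start south, block north, and reward the room location opposite the sample, preserving the spatial rule.
5. Match delays, and confirm controls remain well above chance, since this procedure comes from rats.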